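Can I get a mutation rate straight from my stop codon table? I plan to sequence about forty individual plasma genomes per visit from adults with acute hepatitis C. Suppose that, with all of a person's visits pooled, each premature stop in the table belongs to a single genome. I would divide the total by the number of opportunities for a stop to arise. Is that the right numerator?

Yes. The total can mislead when several genomes from one person carry the same stop at the same position. At your depth, and away from host-editing hotspots, such copies probably descend from one mutation, so adding them all would count that mutation repeatedly.

In the table you describe, however, each stop appears just once in its host, even across visits. There is nothing to merge, and the number of stops already equals the number of distinct events. Count every stop and divide by your opportunities as planned.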